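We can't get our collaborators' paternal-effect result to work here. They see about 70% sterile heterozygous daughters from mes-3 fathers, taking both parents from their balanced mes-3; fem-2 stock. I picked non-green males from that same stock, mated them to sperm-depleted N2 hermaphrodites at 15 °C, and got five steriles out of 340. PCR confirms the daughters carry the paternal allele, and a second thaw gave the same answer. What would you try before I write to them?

I'd repeat it with their mothers, since that's the clearest difference between your crosses. Sterility from sperm lacking H3K27me3 seems to need mothers that are both heterozygous for mes-3 and homozygous for temperature-sensitive fem-2, and N2 is neither. Why fem-2 matters is unclear, so don't assume that sperm depletion or fog-2 can replace it.

Shift balanced L4 hermaphrodites from 15 °C to 24 °C and pick their green, feminised daughters as L4s. Leave a few unmated to confirm they produce no progeny. Avoid non-green mothers, whose offspring will be sterile from the ordinary maternal effect.

Split one batch of non-green males, raised at 15 °C, between those females and sperm-depleted N2, adding plain fem-2 females if you have them. Also cross the males' green brothers to balanced females to check that the sterility depends on the father. Mate and rear at 15 °C, as warmer won't necessarily strengthen the effect. Score about 100 heterozygous daughters per cross (the green ones, from balanced mothers) two days after L4.

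If only mutant fathers with balanced mothers give high sterility, you've reproduced their result in that sensitised background. Plain fem-2 mothers should give few steriles, but if they work too, suspect that background or the age of your depleted N2. If everything stays low, write with your counts and maternal genotypes, and ask about temperatures at each step, their definition of sterile, and whether their fathers came from heterozygous mothers.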